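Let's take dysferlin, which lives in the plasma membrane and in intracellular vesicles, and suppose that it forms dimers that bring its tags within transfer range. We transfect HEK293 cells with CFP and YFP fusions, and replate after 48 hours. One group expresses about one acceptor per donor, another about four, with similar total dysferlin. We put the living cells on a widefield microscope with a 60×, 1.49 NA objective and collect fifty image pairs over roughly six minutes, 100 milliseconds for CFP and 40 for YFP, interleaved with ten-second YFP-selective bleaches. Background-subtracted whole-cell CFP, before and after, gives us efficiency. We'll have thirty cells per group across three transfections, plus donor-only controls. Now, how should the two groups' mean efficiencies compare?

Acceptor photobleaching works because a CFP that transfers energy to a nearby YFP is dimmed, and brightens when that YFP is destroyed. We calculate efficiency as one minus the ratio of CFP before bleaching to CFP afterwards. This averages over every donor in the cell, including those paired with another CFP, which gain nothing from the bleach. The result therefore depends on how often a donor has an acceptor as its partner.

If the two fusions pair at random, that probability is simply the YFP share of the dysferlin. With one acceptor per donor it is one half, and with four it is four fifths. Since total dysferlin is similar, we expect a similar fraction to be dimerised in both groups, leaving partner identity as the main difference.

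We might wonder about vesicles moving through focus over six minutes, since this objective has a thin focal depth. It would matter if we were measuring individual puncta. In widefield, however, a defocused vesicle mostly spreads its light over more pixels, and we are summing over the whole cell. Many vesicles move in both directions, and there is no reason for their movement to depend on the tag ratio. What remains is a little scatter, which thirty cells per group will largely average out. Our donor-only cells undergo the same movement and illumination, so they also show us any net drift or CFP bleaching to correct for.

We therefore expect the four-to-one group to have the higher mean efficiency, by a factor of roughly 0.8/0.5, or 1.6. If, for illustration, all the dysferlin were dimeric and a CFP–YFP pair transferred with 20% efficiency, we would measure about 10% at one acceptor per donor and about 16% at four.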